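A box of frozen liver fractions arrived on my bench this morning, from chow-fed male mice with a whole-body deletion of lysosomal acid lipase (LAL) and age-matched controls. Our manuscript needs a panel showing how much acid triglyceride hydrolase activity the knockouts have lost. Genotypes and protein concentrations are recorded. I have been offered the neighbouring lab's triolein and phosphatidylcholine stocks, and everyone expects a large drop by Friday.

Those two stocks are not enough, and my first task is to find some phosphatidylinositol (PI). On droplets coated only with phosphatidylcholine (PC), LAL lacks the negative charge it needs for full activity. I would be handicapping the control samples while leaving the other acid lipases free to work. The two bars could come out level despite a perfect knockout, regardless of replication.

For the manuscript, my substrate will be 300 µM triolein, 45 µM PC/PI (3:1 molar) and, if I can get it, 17 µM bis(monoacylglycero)phosphate. Triolein with 45 µM PC alone will serve as my view of the remaining lipases.

Tomorrow I will sonicate both dried films in 100 mM sodium acetate, pH 4.5, and supplement them with 5% fatty-acid-free albumin. One volume goes onto one volume of fraction holding 50 µg protein, for an hour at 37 °C. I must equalise detergent first, or Triton X-100 could create a drop of its own.

I will start with a few mice of each genotype, testing each on both substrates with solvent, the LAL blocker Lalistat 2, and the general lipase blocker orlistat. Both drugs go in at 20 µM. The solvent rate less the Lalistat rate is my LAL estimate, and I will plot the leftover activity beside it in absolute units.

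I will believe the assay if PI widens the separation, Lalistat leaves knockouts nearly untouched, and orlistat removes most of the signal everywhere. Lipid-loaded tissue separates badly, so I also want evidence of lysosomal enrichment in each genotype. Support for fully level bars with PC is slim, and compensation may play a part, so I will see what our colony does.

Finally, the pilot gap Δ and standard deviation give n ≈ 16(SD/Δ)² + 1 per group for 80% power. If the gap is negligible even with PI, I will base the comparison on Lalistat-sensitive activity before thawing more samples.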